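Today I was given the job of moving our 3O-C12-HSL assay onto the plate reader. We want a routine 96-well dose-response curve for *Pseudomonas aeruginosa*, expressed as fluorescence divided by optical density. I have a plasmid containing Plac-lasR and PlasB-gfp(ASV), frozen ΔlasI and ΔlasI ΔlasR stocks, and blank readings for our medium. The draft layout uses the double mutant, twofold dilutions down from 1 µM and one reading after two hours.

A well's reading is the summed light of cells that make GFP when signal-bound LasR activates the reporter. After I divide by density, it reflects production balanced against degradation and growth. Averaging over a well cannot rescue a missing receptor or hurry a slow protein.

First I need to settle the strain. The draft relies entirely on Plac-lasR, which can yield no measurable LasR activity in *P. aeruginosa*. Having no LacI does not ensure that the promoter is strong enough. I'll put the plasmid in both stocks and give each solvent or 1 µM for about six hours. ΔlasI with its native lasR is my default. If we ever need the deletion and it stays dark, I'll supply lasR from a promoter validated in that host and test again.

Second, I'll measure how long the GFP survives, because the ASV version can have a half-life around six hours. Induced cells go into buffer lacking signal and nutrients, and I fit F(t) = A·exp(−kt) + background. That gives a half-life of ln(2)/k and, with constant production at growth rate µ, a half-time to steady state of ln(2)/(k + µ).

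Third, I'll replace the single reading with at least six hours of repeated readings, choosing the endpoint from both weak and strong doses. Two hours could miss the weak ones. Resetting is slower than induction, so the inoculum must be uninduced and exponential.

Fourth, I'll widen the layout to half-log steps from 1 nM through at least 10 µM, plus solvent wells. In some setups 1 µM is still on the slope. Once I see a plateau, the next plate can concentrate on the midpoint.

Last, I'll track growth at every dose and use microscopy for fraction ON, which wells cannot show. The receptor and timing cautions rest on little evidence and other labs' results vary, so these checks come before the written protocol.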